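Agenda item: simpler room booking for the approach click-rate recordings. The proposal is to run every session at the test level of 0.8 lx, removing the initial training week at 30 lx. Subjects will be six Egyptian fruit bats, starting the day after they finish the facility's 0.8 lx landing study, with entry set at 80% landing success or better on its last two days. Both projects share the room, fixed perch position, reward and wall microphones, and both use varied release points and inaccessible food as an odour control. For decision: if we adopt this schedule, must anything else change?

A week at 30 lx would teach a new bat where the perch is, that landing earns a reward, and how to approach from different release points. How much of that will these six still need to learn? They will arrive from a study using the same room, perch position and reward, having landed successfully on at least 80% of attempts over its last two days. That performance is at 0.8 lx, so it is more direct evidence of readiness than a week in light nearly forty times brighter.

Could the skill fade between projects? The gap is one day, no longer than the ordinary interval between sessions. Nor is there a new light level to adjust to. Keeping the bright week would actually introduce two lighting changes and put seven days between demonstrated competence and testing.

Might so much familiarity alter clicking? Practised bats may rely partly on memory of a fixed perch, but the original training week was also meant to produce practised bats, and these animals would bring their earlier experience under either schedule. Varied release points prevent them from simply repeating one trajectory. Smell offers no new shortcut, since the inaccessible food control carries over as well.

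Will there be enough usable recordings? At the entry threshold, twenty attempts would give about sixteen landings, so failures cost a modest fraction of the data. Having six animals limits the precision more, and the bright week would not increase that number. The wall microphones are unchanged, leaving no unfamiliar equipment to habituate to and no new recording geometry.

The remaining possible loss is a comparison with click rates at 30 lx. However, that week is described as training, and the stated test level is 0.8 lx, so no planned measurement disappears with it.

The landing study already supplies the training, and the entry criterion already verifies it. Adopt the simpler schedule with no other changes.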